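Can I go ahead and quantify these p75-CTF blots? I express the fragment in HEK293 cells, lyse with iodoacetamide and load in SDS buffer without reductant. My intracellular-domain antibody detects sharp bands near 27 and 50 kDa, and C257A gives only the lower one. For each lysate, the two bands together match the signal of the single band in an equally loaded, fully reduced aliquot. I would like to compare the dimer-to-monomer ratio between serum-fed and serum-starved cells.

Yes, and you can keep your current buffer.

The time to worry is when p75-CTF prepared without reductant runs as a heavy smear with little monomer. Protein is probably caught in aggregates in that case, and the undercounted monomer can make the ratio too high. The remedy there is sample buffer with 1% β-mercaptoethanol, which in one laboratory's experience clears the smear while sparing the Cys257 dimer.

Your two sharp bands, however, already add up to the fully reduced signal. There is no appreciable missing pool for a little reductant to recover, and adding some would only give you partial reduction as another variable to control.

Take an exposure within the linear range, draw consistent boxes around both bands and subtract local background. Divide the 50 kDa signal by the 27 kDa signal for each lane, then compare fed and starved cells across independent cultures. Keep lysis, heating and transfer the same throughout, and leave empty lanes beside reduced aliquots because reductant diffuses. Describe the outcome as a relative difference between conditions, since band ratios are not absolute proportions in cells, and state that the buffer contained no reductant.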